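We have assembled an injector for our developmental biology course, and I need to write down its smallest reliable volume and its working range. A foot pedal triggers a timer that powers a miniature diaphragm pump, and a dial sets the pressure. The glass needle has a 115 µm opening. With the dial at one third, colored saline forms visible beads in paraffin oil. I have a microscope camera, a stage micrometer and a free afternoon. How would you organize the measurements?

The choice that matters most is to turn the dial all the way up and control the dose with very short pulses. Saline cannot leave until pressure exceeds 2γ/R, where γ is interfacial tension and R is meniscus radius. A pump starting weakly probably reaches that threshold late and inconsistently. It needs longer pulses to fire every time, and its smallest dependable drop ends up roughly twice as large.

1. Connect the needle without a flow restrictor. Steady-flow calculations may suggest you need one, but they can greatly overestimate what a brief pulse delivers.
2. Select maximum pressure and 10 ms, and make at least five separate shots into oil, noting any failures.
3. Photograph the beads with the micrometer at the same magnification. Calculate V = πd³/6 for each diameter d. A 363 µm bead holds 25 nL, and a 457 µm bead holds 50 nL.
4. Shorten the pulse by 1–2 ms and repeat, without touching the dial. Stop when shots fail or scatter climbs sharply, then go back to the shortest stable pulse. This sets your minimum.
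5. Work upward from 10 ms to find the top of the range. Full pressure may become unstable by around 25 ms.
6. Fit V = a + bt against duration t, using only the stable range. Keep the intercept, since flow does not begin the moment power arrives.
7. Lower the pressure if the needle jets, or if students need more forgiving timing for larger doses. Expect a straighter calibration but a higher minimum.
8. Verify the chosen setting on fresh beads. A standard deviation of about 15% of the volume is realistic.

You may reach roughly 25 nL, although that guide comes from little testing and your own measurements should decide. Recalibrate for every new needle, fluid or pressure, and run a separate sweep for tissue, which adds backpressure.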